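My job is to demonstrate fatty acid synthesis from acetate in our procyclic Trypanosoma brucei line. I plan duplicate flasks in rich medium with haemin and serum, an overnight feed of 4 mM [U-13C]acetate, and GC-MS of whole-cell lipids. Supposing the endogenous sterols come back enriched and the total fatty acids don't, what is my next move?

I'd be judging one source of material from a measurement of all sources together. Whatever stays constant waters down whatever moves. The same happens with cells digesting gelatin: holes far from the cells can change dramatically, but counting them with the steadier holes underneath mutes the effect.

In my flasks, the steady part is fatty acid inherited or taken from serum. It probably holds the enrichment so near natural abundance that I could mistake a working pathway for an idle one. Labelled sterols would already rule out failed uptake.

I shouldn't assume that the more plentiful lipid gets more tracer. In these cells, fatty acids and sterols get about equal amounts, with the fatty acids' share spread through five to ten times more material. Delipidated serum might help, but radiolabel readily detects the synthesis. I'll incubate 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi of [1-14C]acetate, make methyl esters, separate them from sterols by thin-layer chromatography, and count. The 13C result would go down as below detection.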